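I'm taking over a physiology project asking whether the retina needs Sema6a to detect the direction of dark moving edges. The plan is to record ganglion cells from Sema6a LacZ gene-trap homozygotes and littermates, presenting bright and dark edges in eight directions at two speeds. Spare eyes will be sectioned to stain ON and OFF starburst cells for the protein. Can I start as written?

The recordings are standard, but I'd be inferring independence from a perturbation that nobody here has shown to be complete. A process that needs very little of something carries on when most is gone. I remember that an overproduced, badly damaged biotin enzyme can keep E. coli growing, making its catalytic serine seem unnecessary.

Here, transcripts that skip the cassette could provide that small supply, and the OFF starburst cells serving dark edges could get by on it. This trap stunts ON arbors but apparently leaves enough function to spare OFF arbors, whereas deletion shrinks both. I don't know whether direction tuning follows the anatomy. Still, normal dark-edge responses might lead me to declare the pathway independent of a gene that it needs.

I'll first arrange a germline deletion, from floxed males and Sox2-Cre mothers, then breed out Cre and confirm protein loss on a western blot. I'll record nulls and wild types at matched age and background, analysing heterozygotes separately. Unstained OFF somata won't count as supporting evidence until I've checked entire cells through development with a tagged allele. Until then, any normal recording gets written up as "no defect was detected with this allele."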